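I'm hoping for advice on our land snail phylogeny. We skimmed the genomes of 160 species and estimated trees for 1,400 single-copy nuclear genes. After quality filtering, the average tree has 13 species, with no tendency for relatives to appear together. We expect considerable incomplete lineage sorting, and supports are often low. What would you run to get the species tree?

I would run Asteroid, unweighted ASTER and ASTRAL-III on the unmodified gene trees, favoring Asteroid and flagging disagreements. Low supports make hybrid weighted ASTRAL tempting, but its lead at 20–60% random absence can reverse by 80%, and you are at 92%. That warning has narrow backing, which you can test by simulating your own gaps.

Above 90%, ASTRAL-III can also trail badly, so add Asteroid's splits to its search. Had your genes been confined to individual clades, I would have suggested support-weighted ASTRID.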